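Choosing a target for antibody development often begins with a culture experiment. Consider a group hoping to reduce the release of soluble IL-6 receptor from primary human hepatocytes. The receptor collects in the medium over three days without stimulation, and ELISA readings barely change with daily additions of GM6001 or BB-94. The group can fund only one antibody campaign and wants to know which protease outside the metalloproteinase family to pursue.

The shortlist has been narrowed too early. High, daily doses of these drugs can leave prolonged constitutive shedding mostly intact even when it depends on ADAM17. The campaign could therefore miss a major contributor. Before choosing a target, settle the role of ADAM17 by stable knockdown.

1. Prepare cells with at least two independent lentiviral ADAM17 shRNAs, alongside untransduced, empty-vector and non-targeting controls. Transient siRNA may wear off too soon.
2. Start with magnet-assisted transduction at one infectious unit per cell. Allow 48 hours each for expression, puromycin selection and recovery. Adjust puromycin from about 1.2 µg/ml using a kill curve.
3. Condition fresh medium for 72 hours. Verify depletion by western blot at both ends of this period, watching for nonspecific neighboring bands.
4. Divide ELISA values by cell number and calculate fractional reduction as 1 − (knockdown ÷ non-targeting control). Include at least three biological replicates and two isolates.
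5. Separately overexpress TIMP-1, TIMP-2 and TIMP-3, with empty adenovirus as the reference. Suppression by TIMP-3 alone supports ADAM17, although TIMP-3 has other targets.
6. Titrate the adenovirus and measure caspase-3 activity, since TIMP-3 can cause apoptosis within the collection period, especially after ADAM17 depletion.

Retain ADAM17 if both shRNAs lower release, whatever the drugs did. Remove it as a major contributor only if strong depletion leaves release unchanged and the confidence interval excludes a meaningful reduction. Weak depletion or conflicting shRNAs should postpone the funding decision. Always judge from the medium, because cellular receptor need not rise when shedding falls.

The mismatch between drugs and knockdown is unexplained and rests on one substrate in one cell type, without confirmed drug activity. Running both side by side will show whether it applies to hepatocytes. Knockdown also establishes only dependence, so direct cleavage needs separate evidence.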